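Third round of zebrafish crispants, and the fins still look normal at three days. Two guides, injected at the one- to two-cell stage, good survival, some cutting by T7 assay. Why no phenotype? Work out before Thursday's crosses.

My best bet is that too much functional gene remains. T7 only shows that some cutting happened, and a mosaic with plenty of wild-type or in-frame alleles can build normal fins. Before Thursday, I'll Sanger sequence both targets from eight injected embryos and an uninjected control, then run ICE, remembering that deletions between the guides can be missed.

If editing is below about 80 to 90%, or mostly in frame, I'll move to three or four guides against an essential domain, injecting about 1 nl of fresh Cas9 RNP strictly at the one-cell stage. A separate batch with a tyr guide will check delivery, since it should lose most pigment by two days. I should order the guides now.

If disruption is already high, I may be scoring too early. At three days there are only fin folds and pectoral fins, and rays take weeks to form. I'll check when the gene is expressed, measure fins against siblings at five days and raise some.

After that come maternal product and a compensating paralogue, so I'll check early expression data and look for a duplicate. A paralogue calls for co-targeting, whereas maternal supply needs mutant mothers.

Thursday's crosses are worth injecting if I have better guides or the delivery control ready. Otherwise I'll postpone, and raise the existing fish as founders for a stable line.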